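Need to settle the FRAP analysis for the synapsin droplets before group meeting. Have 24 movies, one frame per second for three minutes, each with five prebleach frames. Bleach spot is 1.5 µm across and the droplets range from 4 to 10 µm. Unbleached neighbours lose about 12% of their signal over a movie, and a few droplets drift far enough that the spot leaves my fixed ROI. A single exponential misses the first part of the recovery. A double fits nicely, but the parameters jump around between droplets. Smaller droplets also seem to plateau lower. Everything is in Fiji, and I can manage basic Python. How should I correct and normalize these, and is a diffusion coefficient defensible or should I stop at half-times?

I would report half-times and mobile fractions. Your spot is large relative to the smaller droplets, so recovery mixes internal diffusion with exchange from outside, and a simple diffusion coefficient would be hard to defend.

- Crop each droplet and register it with StackReg in translation mode. If the bleach spot confuses registration, track the droplet outline instead. Exclude movies that drift out of focus.
- Export mean intensities for the spot, the whole droplet and the background, and subtract background from the first two.
- Divide spot by whole droplet at each frame, then divide by that ratio's prebleach mean. This corrects both the 12% fading and the signal destroyed by the bleach, so don't also correct with neighbours.
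- Rescale so that the first postbleach frame is zero and prebleach is one. Take the mobile fraction from the last 15 frames or so, and interpolate the time to reach half that level. If curves are still rising, report recovery at three minutes and call the half-time a lower bound.

The lower plateaus probably reflect depletion of the fluorescent pool, since your spot covers 14% of a 4 µm droplet's cross-section but only 2% of a 10 µm one. Plot corrected plateau and half-time against diameter, and if a trend remains, compare only similar sizes.

Skip the double exponential. Diffusive recovery isn't exponential, so missing the early rise doesn't imply two populations, and the unstable parameters show that the fit is underconstrained. For group meeting, show the mean curve with its standard deviation and the individual half-times.

If you need a rough diffusion coefficient, use central bleaches in the largest droplets and calculate 0.224 times radius squared divided by half-time, labelling it apparent. Measure the radius from the first postbleach frame, since it usually exceeds the nominal one. If half-times are under about five seconds, you will need faster imaging first.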